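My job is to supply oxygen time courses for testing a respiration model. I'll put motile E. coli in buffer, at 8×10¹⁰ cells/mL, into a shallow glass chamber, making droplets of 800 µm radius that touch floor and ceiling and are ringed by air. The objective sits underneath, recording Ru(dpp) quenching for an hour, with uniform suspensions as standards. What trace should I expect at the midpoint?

One calibration has to hold for an hour in a living sample that is free to shift about. Any signal change of the sample's own making will be booked as chemistry. I'm reminded of metabolite NMR on stool extracts, where an uneven baseline, probably leftover macromolecules, adds to peak areas and can invent differences between groups.

My version would develop over time. With penetration near 300 µm, the midpoint should go anoxic and brighten. Then its cells will stop swimming and pile up below the dye, darkening it again. I'd see oxygen apparently recover, and the modellers might infer that respiration had slowed. Uniform standards contain no such pile, so I can't trust them to correct it.

I'll interleave bright-field frames, delineate the core in every one, and check under high magnification that it's immotile. A fixed outline won't do, because cores can appear within minutes and wear away within the hour. While the midpoint lies inside one, I'll report it as inferred anoxic. Only the motile shell's intensities will be converted for fitting.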